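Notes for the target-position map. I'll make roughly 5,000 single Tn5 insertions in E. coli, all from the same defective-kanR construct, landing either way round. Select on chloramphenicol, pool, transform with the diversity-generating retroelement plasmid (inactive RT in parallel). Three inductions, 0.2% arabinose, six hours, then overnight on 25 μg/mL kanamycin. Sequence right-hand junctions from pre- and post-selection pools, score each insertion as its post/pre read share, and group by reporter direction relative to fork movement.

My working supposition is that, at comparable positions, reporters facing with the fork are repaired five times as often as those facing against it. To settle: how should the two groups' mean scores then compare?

The with-fork mean should be about five times the against-fork mean, given similar positional spreads and negligible inactive-RT background. With equally abundant starting groups, scores would be roughly 1.67 and 0.33.

Could reading only the right-hand junction create an orientation preference? That would require a bias that both tracks fork direction and changes with selection. The whole cassette flips together, so the sequenced end keeps the same relationship to the reporter, and each junction's recovery efficiency cancels in its own post/pre ratio. Fork direction also reverses between replichores, so both groups contain insertions on both reference strands. One-ended reading is fine, and the ratio of means estimates the repair preference.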